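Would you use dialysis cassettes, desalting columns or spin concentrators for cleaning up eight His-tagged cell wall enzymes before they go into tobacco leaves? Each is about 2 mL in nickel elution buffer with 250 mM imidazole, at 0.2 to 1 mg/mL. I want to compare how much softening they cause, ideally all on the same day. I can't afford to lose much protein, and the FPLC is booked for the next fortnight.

I'd use spin desalting columns, one per enzyme. You can do all eight within an hour, with little dilution and usually good recovery.

1. Choose 7 kDa cutoff columns rated comfortably above 2 mL, typically the 10 mL size.
2. Choose buffers beforehand. Try 10 mM MES, pH 5.6 to 6, with 50 mM NaCl, but assay any pectate lyases from pH 3.8 to 10, since an unsuitable pH can hide their softening ability. If optima differ, give each its own, using acetate, MES, Tris or glycine. Test a little of each enzyme for precipitation.
3. Equilibrate with three or four washes of cold buffer. Load and spin as directed, usually at 1,000 g for two minutes, then transfer to low-binding tubes on ice.
4. Spin out any precipitate, remeasure protein and dilute to a common molar concentration, set by the weakest prep.
5. Check activity and infiltrate that day, spreading treatments across leaves and plants. Report each result with its pH.

Put 2 mL of elution buffer through an extra column per buffer as matched controls, since residual imidazole or the pH itself could affect the leaves. Include boiled enzyme too, and give any pectate lyases about 0.5 mM calcium, matched across treatments.

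Gravity PD-10 columns are a good cheaper option if you can accept ending up with 3.5 mL. Dialysis removes imidazole most thoroughly, so choose it if a control damages leaves and fresh buffer doesn't, using two 1 L baths, the second overnight. Cellulases and cellulose-binding proteins can attack or stick to the membrane, though. Save concentrators for preps that end up too dilute, as repeated spins risk the greatest losses.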